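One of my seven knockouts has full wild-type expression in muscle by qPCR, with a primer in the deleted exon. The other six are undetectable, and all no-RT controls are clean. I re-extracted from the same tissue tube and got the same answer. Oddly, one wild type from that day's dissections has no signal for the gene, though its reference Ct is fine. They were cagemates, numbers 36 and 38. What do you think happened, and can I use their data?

Most likely 36 and 38 were swapped, either by misreading the animals' IDs or by mislabeling tubes at dissection. Two cagemates with exactly opposite results are hard to explain otherwise, and your re-extraction puts the error at or before the tissue tube. Their original genotyping samples or records could also have been switched.

1. Genotype DNA from both muscle tubes, alongside known wild-type, heterozygous and knockout controls. A few milligrams is plenty. I expect the supposed knockout to be wild type and vice versa.
2. Genotype any other tissues from those mice, plus the original clips if you have them. If only the muscle is reversed, those tubes were switched. If all dissected tissues are reversed, the animals were misidentified or their original genotypes were wrong.
3. Compare sex, weights, ear marks and dissection order with your records to establish which other measurements belong to which mouse.

If DNA confirms the swap, you can use the muscle data under the corrected genotypes, with the correction documented. Reassign other data only where you can trace identity, and check that your conclusions hold without these two.

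If identity stays unresolved, exclude both and report why, rather than relabeling on expression alone. You would still have six knockouts. If either mouse was bred, check its offspring's genotypes too.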